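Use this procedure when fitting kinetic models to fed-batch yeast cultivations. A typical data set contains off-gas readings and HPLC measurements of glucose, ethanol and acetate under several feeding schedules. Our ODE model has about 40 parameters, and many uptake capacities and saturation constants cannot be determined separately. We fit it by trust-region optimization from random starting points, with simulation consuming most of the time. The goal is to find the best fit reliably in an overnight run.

Most people first select the exact subproblem solver, reasoning that better steps come almost free. With Gauss-Newton, BFGS or SR1 Hessians, however, it usually delivers fewer successful starts per gradient evaluation than a two-dimensional solver. It probably acts more fully on faulty curvature, including SR1's misleading negative eigenvalues. Working in a plane is therefore the central choice below.

1. Set finite, realistic bounds, because very wide or absent bounds make fitting harder.
2. Scale the problem so that steps respect those bounds. For gradient g and Hessian approximation B, let v contain the distances to the bounds lying along −g. Use D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
3. Find −H⁺ĝ by SVD least squares, which copes with singular matrices. When H has negative eigenvalues beyond roundoff, replace this direction with the eigenvector of the lowest one.
4. Build an orthonormal basis Q from this vector and ĝ, discarding one if they are parallel. This confines the search to at most a plane.
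5. Find the q that minimizes ĝᵀQq + ½qᵀQᵀHQq within the trust radius, ‖q‖ ≤ Δ. Move by DQq, which undoes the scaling.
6. When a move crosses a bound, compare truncation, a constrained gradient step and reflection, repeated if necessary. Take the best predicted decrease to preserve progress, and never accept a predicted increase.
7. Consider starting with Gauss-Newton while updating BFGS in the background. Change over for good once the radius has stayed constant for 50 successive iterations, a sign of mediocre predictions. Gains are typically modest and not guaranteed.
8. Pilot both solvers from one set of starts, because other groups' findings are mixed. Count finishes within two negative log-likelihood units of the overall best, and inspect that count before and after dividing by total gradient evaluations, since quitting early can flatter the ratio. Record how often H is indefinite and how often actual-to-predicted decrease lies between 0.25 and 0.75. Adopt the exact solver if it plainly does better.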